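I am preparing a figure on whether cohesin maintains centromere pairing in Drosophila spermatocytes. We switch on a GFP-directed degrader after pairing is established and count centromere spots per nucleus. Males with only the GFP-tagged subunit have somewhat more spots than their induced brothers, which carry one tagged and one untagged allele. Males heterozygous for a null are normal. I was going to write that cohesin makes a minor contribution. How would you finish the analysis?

Calling the contribution minor could understate it by about half, because the brothers also lose cohesin from assembled chromosomes. Null heterozygotes never suffer that removal, so their health does not establish that the brothers are unaffected.

Collect males of both tagged genotypes without the degrader, put them through the same induction, and measure each group's increase in spots over its own intact counterpart. Plot the induced brothers as a partial depletion. Laboratories disagree on how general this effect is, so check whether those brothers really are intermediate before wording your conclusion.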